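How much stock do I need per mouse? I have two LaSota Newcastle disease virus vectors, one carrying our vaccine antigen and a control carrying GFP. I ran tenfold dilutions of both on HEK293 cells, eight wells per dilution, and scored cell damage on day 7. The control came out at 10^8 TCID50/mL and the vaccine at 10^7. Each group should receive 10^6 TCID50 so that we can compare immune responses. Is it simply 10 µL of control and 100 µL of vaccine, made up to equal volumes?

Your arithmetic is right, but retitrate both stocks on Vero cells before dosing. On HEK293, a vaccine construct may cause only scattered rounding even when the GFP vector reads well. Overlooked wells lower the titer, so your vaccine group could receive much more virus than your controls. Chicken DF-1 cells may show nothing at all.

Seed 15,000 adherent Vero cells per well in serum-free VP-SFM with glutamine. The next day, replace the medium with 100 µL of each dilution containing 1 µg/mL TPCK-trypsin, and give mocks trypsin too. Incubate at 37°C. On days 4 and 7, count wells with aggregates or monolayer disruption that the mocks lack.

For this layout, log10(TCID50/mL) = x + S + 0.5, where 10^−x is the last fully positive dilution and S sums the positive fractions from there onward, inclusive. Divide 10^6 by each new titer to get milliliters per mouse.

The evidence covers few constructs, and medium also affects visibility, so run triplicate HEK293 plates alongside triplicate Vero plates to measure your own gap.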